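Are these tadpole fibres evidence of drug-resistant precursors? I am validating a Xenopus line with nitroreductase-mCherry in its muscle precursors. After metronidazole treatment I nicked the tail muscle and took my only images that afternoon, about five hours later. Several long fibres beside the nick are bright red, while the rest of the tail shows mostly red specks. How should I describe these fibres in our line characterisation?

They demonstrate neither survival nor regeneration. Describe them as probably injured fibres that took up mCherry from ablated cells, adding that earlier labelling cannot be excluded. Such fibres need never have fused with a precursor.

That explanation is inferred from larval zebrafish, so check it in your tadpoles. Prepare drug and vehicle groups, each with cut and uncut muscle. At constant settings, collect stacks of the same regions before cutting, a few hours afterwards and daily for about three days, or longer if vehicle animals repair slowly.

Label that appears within hours and fades, only where drug and injury coincide, fits uptake. Exclude and report those fibres, along with any that were red beforehand. Count only lasting new label arising when vehicle animals are repairing. Uptake would not readily explain persistent colour or red uninjured fibres.

To test resistance, count intact mononucleate precursors against vehicle, ignoring fast-moving phagocytes full of debris. Use an independent precursor marker as well, because your transgene may miss some cells.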